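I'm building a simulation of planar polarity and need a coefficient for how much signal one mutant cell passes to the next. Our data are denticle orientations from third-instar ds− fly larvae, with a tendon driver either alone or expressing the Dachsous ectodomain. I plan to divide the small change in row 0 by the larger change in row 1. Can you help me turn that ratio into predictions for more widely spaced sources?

Your coefficient rests entirely on the small change in row 0, two cells from the source. Such changes also occur without Fat, when Dachsous cannot form bridges, so you could be simulating a relay that does not exist.

Before fitting, express the identical construct with the same driver in background-matched ft− larvae. Raise ft− driver-only animals as well, because the two mutants differ even without the transgene. Begin with at least five larvae per genotype, and let their variance determine how many more you need.

Score blind, taking (anterior − posterior)/(all denticles, including sideways ones) for each row and larva. Your model's input is (ds− with construct − ds− without) − (ft− with construct − ft− without). Resample whole larvae to obtain intervals.

Fit a relay term only if row 0 retains a shift toward the tendon and tracks row 1, while the control's adjacent rows show no clear repolarisation. Otherwise, model immediate neighbours only. Existing evidence favours that reading but is too thin to exclude weak relay, so also run your predictions at the interval's upper limit.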